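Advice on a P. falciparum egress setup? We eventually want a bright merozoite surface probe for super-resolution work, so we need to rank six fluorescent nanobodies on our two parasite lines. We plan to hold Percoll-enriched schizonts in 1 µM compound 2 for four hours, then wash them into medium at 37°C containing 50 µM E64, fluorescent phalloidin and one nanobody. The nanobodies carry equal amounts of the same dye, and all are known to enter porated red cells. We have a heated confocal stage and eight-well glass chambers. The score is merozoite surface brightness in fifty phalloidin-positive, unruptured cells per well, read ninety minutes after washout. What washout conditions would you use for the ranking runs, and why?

Compound 2 holds schizonts just before egress, and removing it lets the vacuole break and the red cell membrane become porated. E64 should block the final rupture while allowing those earlier steps. Phalloidin then marks cells that a nanobody can enter, and all six are already known to get in.

A much shorter hold would collect fewer mature schizonts, while a much longer one would risk their health. Four hours at 1 µM sits reasonably between these. Residual inhibitor or cool medium would delay poration, so the washes need to be prompt and warm. Too little E64 would let cells burst, but 50 µM should be sufficient, and raising it offers little.

The reading time could matter more. At twenty minutes, brightness would partly reflect how recently each cell had opened. After several hours, deterioration and antigen loss could reduce it. I expect most responsive cells to porate within about half an hour, leaving an hour for a small protein to enter and bind. Ninety minutes is therefore probably on the plateau, even if one line is somewhat slower. Scoring only phalloidin-positive cells removes those that never opened.

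Equal dye loading makes brightness comparable. Very dilute nanobody could be depleted by antigen, while a large excess would fill the cell with background. Around 200 nM with a sparse monolayer should avoid both. Surface processing after washout could alter epitopes, but that is also the surface a mature merozoite probe must recognize.

I would keep the proposed conditions, washing twice quickly in medium at 37°C and resuspending in 50 µM E64, phalloidin and 200 nM nanobody, identically for both lines. I would stagger the washouts so that every well is read at ninety minutes with the same settings. In the first run, I would also image separate fields at sixty minutes to check that brightness has levelled off. I am fairly confident this will give a useful ranking, although nearly tied probes may not be separable.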